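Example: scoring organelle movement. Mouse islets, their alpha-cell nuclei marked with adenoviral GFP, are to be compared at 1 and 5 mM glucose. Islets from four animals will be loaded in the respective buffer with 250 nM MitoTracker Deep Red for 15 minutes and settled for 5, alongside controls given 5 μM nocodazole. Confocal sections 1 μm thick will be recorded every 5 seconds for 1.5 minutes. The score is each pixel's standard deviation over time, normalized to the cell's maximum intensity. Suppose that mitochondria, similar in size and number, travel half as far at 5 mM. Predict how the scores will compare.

An alpha cell in this experiment spends 20 minutes in its assigned glucose while taking up dye and settling, then 90 seconds under the laser. That is long enough for its metabolism to respond, and provided the imaging buffer is the same and kept warm, it is still in the intended state when measured. As its mitochondria move, pixels alternate between bright and dark, which raises their standard deviation.

At 5 mM the mitochondria may be more polarized and take up more dye, and brighter objects give larger fluctuations for the same movement. Dividing by the cell's maximum intensity cancels a uniform brightness difference, however. To mimic or mask movement, the dye signal would have to change substantially during the recording, or be so dim in one group that noise dominated. After 20 minutes at constant glucose, a large drift within 90 seconds is unlikely, especially with a dye that is partly retained by covalent binding. Any static quenching is largely absorbed by the same normalization. The nocodazole controls show how much fluctuation remains when microtubule transport is suppressed.

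The score can also saturate. Once a mitochondrion has moved well beyond its own width, further travel adds little variation to the pixels it has left. Erasing the difference would require most mitochondria to move that far rapidly in both conditions. In a crowded endocrine cell, many shift only a fraction of a micrometre between frames, and longer journeys still sweep more pixels, so compression of the difference is much likelier than its loss.

The scores should therefore be lower at 5 mM than at 1 mM, with nocodazole at or below the 5 mM level. With size and number similar, this reflects reduced movement. The fall will probably be less than half, because the score includes a noise floor and is not proportional to distance.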